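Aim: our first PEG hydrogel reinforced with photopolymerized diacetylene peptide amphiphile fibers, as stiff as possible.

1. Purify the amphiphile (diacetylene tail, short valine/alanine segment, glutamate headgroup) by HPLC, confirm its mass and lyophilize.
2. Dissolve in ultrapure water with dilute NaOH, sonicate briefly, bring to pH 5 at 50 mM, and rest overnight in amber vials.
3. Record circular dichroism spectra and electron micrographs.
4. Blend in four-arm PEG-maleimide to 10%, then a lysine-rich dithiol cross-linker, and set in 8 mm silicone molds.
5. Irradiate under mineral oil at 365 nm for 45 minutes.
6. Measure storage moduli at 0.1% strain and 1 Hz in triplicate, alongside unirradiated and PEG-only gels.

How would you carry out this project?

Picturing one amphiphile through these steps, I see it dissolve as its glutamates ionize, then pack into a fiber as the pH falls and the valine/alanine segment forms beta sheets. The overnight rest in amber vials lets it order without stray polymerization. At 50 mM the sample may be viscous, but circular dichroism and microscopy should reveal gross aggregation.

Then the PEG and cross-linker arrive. They set around the fibers, largely fixing the packing that the lamp will find. Which of my assumptions about that packing remains untested? I have treated a well-assembled fiber as a reactive one, yet diacetylenes join only in a narrow geometry, and reducing headgroup charge could shift it either way.

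The direction is known only from experimental measurement. Acidifying a glutamate amphiphile can substantially reduce polymerization and reinforcement, while a runny neutral solution already contains fibers that react well. The evidence is limited, so your sequence needs checking.

I would prepare everything at pH 7 without waiting for the peptide to gel. Alongside, I would irradiate small samples at pH 5, 7 and 9, letting visible polymer absorbance and the modulus after irradiation decide the final pH.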